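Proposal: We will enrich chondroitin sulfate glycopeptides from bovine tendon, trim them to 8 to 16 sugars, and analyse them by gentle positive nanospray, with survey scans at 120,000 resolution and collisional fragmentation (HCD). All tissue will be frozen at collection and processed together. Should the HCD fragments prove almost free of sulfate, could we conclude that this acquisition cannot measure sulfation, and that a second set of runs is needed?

Review: Uneven sample handling is the customary objection, but freezing and processing everything together answers it.

My concern is that damage seen after an energetic step is being assigned to the steps before it. Fragile attachments tend to come off where energy is supplied to break bonds, and probably fare much better where ions are merely brought into the gas phase. Bare fragments therefore say little about the ion that entered the collision cell. These fragments will understate tendon sulfation, and the proposed conclusion would spend a second set of runs on a number that the first probably holds.

Neither part of that conclusion follows. HCD strips sulfate extensively, whereas loss in a gentle positive source appears limited, although the evidence comes from one setup. Please propose a single positive run, with peptides identified at 30% and 40% collision energy and total sulfates calculated from precursor masses. Add an overlay of precursor chromatograms 79.9568 Da apart. Separate peaks support real glycoforms, while a lighter trace that exactly follows a heavier one may be a source fragment. If such traces are substantial, soften the source and call the counts minimums.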